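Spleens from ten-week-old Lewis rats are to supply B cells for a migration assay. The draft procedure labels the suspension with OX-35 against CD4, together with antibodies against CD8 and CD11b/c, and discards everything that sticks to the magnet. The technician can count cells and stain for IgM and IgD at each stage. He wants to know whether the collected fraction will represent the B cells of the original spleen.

Most marginal zone B cells in rat spleen have CD4 on their surface, with nearly half reaching about the level on CD4 T cells. Mouse-style cocktails make no allowance for this.

A magnet captures labeled cells whatever their lineage. Suppose the input holds M marginal zone and F follicular B cells, handling preserves a fraction h of both, and anti-CD4 captures a fraction d of the marginal zone cells. The outputs are then hM(1 − d) and hF.

Dividing each output by its input gives recoveries of h(1 − d) and h, so

d = 1 − (marginal zone recovery / follicular recovery).

Staining suggests that d could be one half or more, with the survivors skewed toward low CD4, although this loss has not been measured directly. Total B-cell purity cannot reveal it, since both subsets count as B cells.

To bring d toward zero, he should replace OX-35 with anti-CD3 or anti-TCRαβ. He can then verify the result from absolute counts, gating IgM-high, IgD-low marginal zone cells separately from IgD-high follicular cells.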